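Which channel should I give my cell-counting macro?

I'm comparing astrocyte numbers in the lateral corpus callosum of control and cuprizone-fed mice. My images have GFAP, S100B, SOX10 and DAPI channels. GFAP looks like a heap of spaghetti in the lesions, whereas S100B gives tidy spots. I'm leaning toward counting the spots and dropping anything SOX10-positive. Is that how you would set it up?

I would start with GFAP. Roughly a third of lateral astrocytes can lack S100B, although it works well at the midline, and dropping SOX10-positive cells cannot bring them back. This rests on little published evidence, so check your own images. In each group, tally SOX10-negative cells positive for either astrocyte marker, then calculate the share each marker detects. Use whichever has a high, similar share in controls and lesions, even if that means counting by hand. Otherwise, a change in S100B expression could pass for a change in cell number.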